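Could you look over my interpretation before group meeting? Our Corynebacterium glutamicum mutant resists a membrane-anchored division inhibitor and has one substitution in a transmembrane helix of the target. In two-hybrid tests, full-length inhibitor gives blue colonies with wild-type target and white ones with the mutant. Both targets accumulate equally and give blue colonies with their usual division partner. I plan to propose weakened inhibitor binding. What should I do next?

Most people would confirm the weakened interaction by co-immunoprecipitating the full-length proteins, and that is right here. A probe trimmed to the localizing segment helps when resistant targets leave the colour unchanged, which can conceal failed recruitment. Your colonies turned white, so the assay has already exposed the defect, and your controls argue against missing or grossly misfolded target.

Do the pull-down in C. glutamicum with the allele at its native locus. Include inputs and an untagged control, and normalize recovery to wild type across biological replicates. Lower recovery would support your proposal.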